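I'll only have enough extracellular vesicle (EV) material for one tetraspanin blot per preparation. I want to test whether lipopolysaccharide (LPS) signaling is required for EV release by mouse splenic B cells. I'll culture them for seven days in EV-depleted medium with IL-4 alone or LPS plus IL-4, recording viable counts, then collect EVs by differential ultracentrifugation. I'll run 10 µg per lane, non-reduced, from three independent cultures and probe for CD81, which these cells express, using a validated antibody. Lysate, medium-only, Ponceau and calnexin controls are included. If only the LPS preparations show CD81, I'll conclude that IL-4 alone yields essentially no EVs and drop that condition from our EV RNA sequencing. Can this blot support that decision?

The decision concerns the total amount of EVs released, whereas the blot measures CD81 in 10 µg of pelleted protein. The question is whether one tracks the other.

Antibody validation, non-reducing conditions and the lysate control address detection failure. Ponceau checks transfer, and calnexin checks for endoplasmic reticulum contamination. None establishes how much of the loaded protein is vesicular.

Cell numbers matter here. LPS plus IL-4 drives repeated division, while IL-4 alone mainly supports survival, so a tenfold difference in viable cells is plausible over seven days. Medium carryover does not scale with those numbers. For illustration, 30 mL of medium with 10% serum contains about 100 mg of protein, and carrying over just 0.01% would fill a lane. The IL-4 sample could therefore be mostly background protein, with CD81 below detection despite identical release per cell. Viable counts cannot rescale an absent band, and the medium-only control cannot reveal undetected vesicles. Even with pure preparations, equal protein loading would normalize away the difference in yield.

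The blot also requires comparable CD81 per vesicle. Cellular expression does not guarantee this, because activation can change both tetraspanin abundance and its sorting into EVs. IL-4 cultures could release plenty of RNA-containing vesicles that carry little CD81. Three cultures would simply reproduce either bias.

An LPS-only band would thus show more CD81 per microgram of pellet, but it could not establish that IL-4 alone yields essentially no EVs or justify dropping that condition.

Keep IL-4 alone in the sequencing plan, and measure release by counting particles in a small aliquot of each preparation, expressed per viable cell averaged over the culture period. Subtract an identically processed medium blank, and confirm that the particles are detergent-sensitive so that protein aggregates are not counted as vesicles.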